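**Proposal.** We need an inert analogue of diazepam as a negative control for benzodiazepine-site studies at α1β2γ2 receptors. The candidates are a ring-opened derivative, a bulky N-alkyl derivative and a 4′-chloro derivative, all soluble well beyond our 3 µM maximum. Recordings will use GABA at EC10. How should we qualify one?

**Review.** Precipitation could make a candidate look inert, but your solubilities exclude that. The harder problem is proving inactivity from an output that merges several influences, since opposed ones erase each other. A neuron firing at two opposite phases of a stimulus cycle can score zero for phase locking while following the stimulus faithfully.

Likewise, a candidate could enhance current through the benzodiazepine site and depress it elsewhere. Your supposedly inert control would then activate the very site under study. Limited evidence suggests that some 4′-chloro compounds do this.

Record each candidate from 1 to 3000 nM, both alone and with 3 µM flumazenil to block that site, in at least four experiments with time-matched controls. Reject any that acts alone or progressively pushes current below the GABA-plus-flumazenil baseline. If both curves are flat, finish with diazepam competition to test for silent binding.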